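Every condition standing between an event and its signal is a place to lose true positives.

Consider roots engineered to make more of a particular membrane lipid. You screen them with a glowing probe that should gather at the membrane. It can remain in the cytosol even when the lipid is abundant, perhaps because the lipid turns over too quickly. The cause is unresolved.

Or consider kidney tubules grown in a chip, where damage is judged by a protein in the outflow. Cells must both make and release that protein, and some compounds kill them without raising it, possibly by suppressing release. Both methods ask for more than the thing being studied, and both undercount.

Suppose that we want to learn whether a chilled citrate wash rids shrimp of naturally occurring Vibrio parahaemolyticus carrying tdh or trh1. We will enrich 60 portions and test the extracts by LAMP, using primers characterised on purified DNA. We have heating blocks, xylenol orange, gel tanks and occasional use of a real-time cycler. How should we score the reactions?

The dye is tempting, but it adds a condition, and weak positives are the likeliest to fail it. Amplified DNA is the event, like the lipid rise or the injury. Driving the pH from about 8.5 to below 6.7 is the condition, like probe binding or protein release. Portions with few survivors could stay purple, flattering our wash.

In shrimp extract, an individual primer set can make product without yellowing, however well it handles purified DNA. So choose the readout gene by gene. Spike washed, target-free shrimp with replicated tenfold dilutions from 1 to 10,000 CFU per portion, then enrich and extract. Compare colour with qPCR, and run the LAMP products on a gel far from the setup bench. Use colour alone where it matches qPCR, and confirm negatives on the cycler wherever it falls short.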